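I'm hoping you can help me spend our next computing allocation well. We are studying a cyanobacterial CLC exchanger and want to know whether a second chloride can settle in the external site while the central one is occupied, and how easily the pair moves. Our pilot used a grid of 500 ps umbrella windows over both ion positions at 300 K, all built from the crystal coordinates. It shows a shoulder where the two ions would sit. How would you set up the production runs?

A map like yours is stitched together from short runs, each assumed to have equilibrated everything except the biased positions. In CLCs, that assumption can fail at the conserved phenylalanine, F357 in CLC-ec1. Its amide coordinates chloride, and its outward-facing side chain influences that amide while flipping only occasionally. Windows inherit arbitrary rotamer mixtures, which can turn a well into a shoulder however good the overlap looks.

1. From the pilot, graph the side-chain torsions of every residue lining the sites, including backbone-only contributors. Mark those that seldom switch or that follow occupancy. Torsions switching many times per window can stay free.

2. Spend most of the allocation on a full map for each rotamer. For the phenylalanine's χ1, the likely targets are −160° and −70°. Apply one dihedral restraint throughout each map, no stiffer than needed to prevent escape. Bias each chloride separately at 0.5 Å spacing and 20 kcal/mol/Å², and solve WHAM per rotamer.

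3. Determine the torsion's free-energy profile for empty, central-only, external-only and double occupancy. Place windows every 10° at 20 kcal/mol/rad², stiffening them where barriers go unsampled. Repeat from each starting rotamer, and sample longer if the results differ.

4. Present the maps as conditional, because they share no energy zero. For an equilibrium map, either bias the torsion as a third coordinate or use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here Wₛ is rotamer s's map with the restraint's within-basin bias removed, and pₛ is its population with the ions at reference positions z₀.

5. Cross-check the results. Whichever rotamer stabilizes the chloride pair should gain population when the pair is bound.

The support for this picture comes mainly from short simulations of one protein with one force field, without structural confirmation of the alternative rotamer. The equilibrium options are standard but untested for this case, so rely on your own torsion traces and cross-check.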